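A procedure vigorous enough to reveal a molecule may also remake it.

Warm a membrane-spanning protein in the detergent SDS, and much of it can clump. On a blot, the clumps form a sharp band that passes for a sugar-bearing version, while the single protein looks minor.

In some RNA sequencing libraries, the primer that starts copying ends up in counterfeit sequence tags, possibly because the enzyme treats its free end like an RNA's. In both cases, the method's products are credited to the sample.

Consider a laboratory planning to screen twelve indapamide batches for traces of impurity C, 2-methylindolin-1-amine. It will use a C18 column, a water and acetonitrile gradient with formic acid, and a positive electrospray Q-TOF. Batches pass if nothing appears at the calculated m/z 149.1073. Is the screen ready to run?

Here the vulnerable molecule is an easily oxidised amine, and the counterpart of heat or enzyme is plausibly the electrospray, although oxidation in solution is possible. As with the protein, the expected form dwindles, so contaminated batches could pass.

The screen needs changing. Evidence is thin, but impurity C shows up mainly two hydrogens light, as [M+H−2H]⁺. Search at 147.0917 ± 0.003, keep 149.1073 as weak support, and verify the choice in spiked extract. The degradant 2-methylindol-1-amine gives an ion of identical formula at 147.0917, so inject both standards if possible and identify peaks by retention time.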